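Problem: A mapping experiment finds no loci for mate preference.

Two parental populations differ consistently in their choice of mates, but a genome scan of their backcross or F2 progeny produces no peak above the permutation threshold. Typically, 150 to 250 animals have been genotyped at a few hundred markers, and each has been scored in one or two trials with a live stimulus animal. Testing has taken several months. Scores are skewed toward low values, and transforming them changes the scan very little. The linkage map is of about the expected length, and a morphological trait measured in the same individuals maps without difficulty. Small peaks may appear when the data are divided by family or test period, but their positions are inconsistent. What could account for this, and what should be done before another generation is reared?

The likeliest cause is that one or two trials measure each animal's preference too poorly. Motivation, the stimulus animal and months of drift all add noise, and low scores may mean inactivity rather than preference. The sound map and morphological result argue against genotyping errors, while wandering peaks are what noise produces.

First estimate repeatability from animals tested twice, since it roughly caps heritability. Check for effects of date, age and stimulus identity, then rescan with the important ones in the model. Analyse whether animals responded separately from what responders preferred, because no transformation separates the two.

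If repeatability is good, the next explanation is many small loci. With 200 animals, those explaining under about 5% of the variance will usually be missed. A relationship between preference and overall ancestry supports this, and simulation will show what effects the scan excludes. In a backcross, dominance could also hide loci, so if F1 animals resemble the recurrent parent, cross the other way.

Before rearing more, refine the assay on parents and F1s with standardised stimuli and repeated trials on separate days. At a repeatability of 0.2, averaging four trials raises reliability to 0.5. If the assay is already reliable, plan on 500 or more progeny. If it cannot be improved, use introgression lines, which allow replication, or select on preference and sequence pools.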